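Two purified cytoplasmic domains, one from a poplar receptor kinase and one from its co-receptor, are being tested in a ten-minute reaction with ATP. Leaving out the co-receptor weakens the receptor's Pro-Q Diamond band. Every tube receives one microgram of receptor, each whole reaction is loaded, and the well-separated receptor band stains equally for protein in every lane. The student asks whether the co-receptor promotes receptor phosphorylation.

A phosphostain band arises from the number of receptor molecules multiplied by the average phosphate each carries. After background subtraction, the ratio between lanes is therefore P₁/P₂ = (N₁/N₂) × (f₁/f₂), with N for amount and f for phosphorylation.

In living tissue, silencing a co-receptor can reduce N and mimic lost activation. These tubes received equal receptor, and equal amounts reached the gel, so N₁/N₂ = 1 and the intensity ratio equals f₁/f₂. Compare the bands directly across replicate reactions. A reproducible difference means the co-receptor promotes receptor phosphorylation in vitro.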